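A single fucose sugar helps one variant of alpha-1-antitrypsin capture elastase. Clip the ends off the sugar chain and the advantage vanishes, probably because the fucose worked by placing those ends. Similarly, Bcl-xL shorn of its membrane tail remains folded but can cease to inhibit a calcium channel, perhaps because it is no longer held nearby. In each, an apparently dispensable part enables the part under study.

**Worked case.**

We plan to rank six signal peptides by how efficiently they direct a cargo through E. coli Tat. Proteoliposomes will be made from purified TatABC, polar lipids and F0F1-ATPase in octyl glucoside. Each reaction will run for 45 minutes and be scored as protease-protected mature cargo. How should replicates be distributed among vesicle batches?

These vesicles, too, keep the central component and omit its accessories. TatABC corresponds to the fucose, and the glycolipid MPIase, which appears to gather precursors at the membrane, to the chain ends. Without it all six peptides will score near background, and replication will only make a false tie look precise.

The replicate must therefore be an independently prepared, MPIase-supplemented batch. Obtain the glycolipid before scheduling assays. Fuse each batch with MPIase/dioleoylglycerol liposomes to about 5% each of final phospholipid, reserving a portion for fusion with dioleoylglycerol-only liposomes. Test all six peptides on every batch, starting with perhaps three batches. Rank by protected cargo divided by input, including uncleaved precursor, since signal removal may not accompany transport.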